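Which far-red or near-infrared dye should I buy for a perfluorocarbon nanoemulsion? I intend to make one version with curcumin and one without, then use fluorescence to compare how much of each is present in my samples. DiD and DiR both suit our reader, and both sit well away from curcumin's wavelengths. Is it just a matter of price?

Peak separation doesn't guarantee equal brightness. A DiD emulsion can give less light with curcumin than without, which you would misread as less emulsion, whereas DiR gives similar signals either way.

The support for this is slim and applies to one cell-free recipe: 30% w/v perfluoro-15-crown-5-ether, roughly 5% w/v olive oil, 1.1% v/v Transcutol, 10 µM dye and nominally 1.10 mg/mL curcumin.

To find out about yours, make both versions at least in duplicate for each candidate, using your final oil and dye concentration. Keep the preparation day, dye stock and storage the same. Measure them side by side at full strength and through four twofold dilutions in water. A dye passes if the loaded-to-blank ratio differs from 1 by no more than batch variation.

Both dyes also lose signal over 72 hours at 37 °C, so run a separate test at your working temperature against 4 °C controls.

For the recipe above, buy DiR. For another recipe, use whichever dye passes both tests, including DiD.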